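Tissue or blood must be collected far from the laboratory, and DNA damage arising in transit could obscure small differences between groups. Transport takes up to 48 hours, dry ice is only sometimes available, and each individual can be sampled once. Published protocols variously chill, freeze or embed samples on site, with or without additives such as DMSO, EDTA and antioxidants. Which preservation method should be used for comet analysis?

I would freeze everything on site and ship it in a liquid nitrogen dry shipper, which can often be borrowed, stays cold for a week or more, and removes the dependence on dry ice. Use one method throughout, because preservation differences could exceed your group differences.

Collect blood in EDTA and promptly freeze aliquots of about 100 to 250 µL, which need no DMSO. Snap-freeze tissue in pieces a few millimetres across. In the laboratory, thaw blood quickly and embed immediately, and disaggregate tissue straight from frozen in ice-cold buffer containing 20 mM EDTA. Skip antioxidants, which can alter the damage being measured.

If a dry shipper is impossible, there are two reasonable alternatives:

- Embed on site and transport the gels in cold lysis solution. This suits either sample type if you can melt agarose in the field, provided lysis time is kept constant.
- Ship whole blood at about 4 °C in the dark. This is simplest, but background can rise by 48 hours, and it is a poor choice for tissue.

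Before collecting, run a mock 48-hour shipment with spare material from the same species, comparing fresh and preserved samples, both untreated and deliberately damaged. This matters especially for nucleated red cells, which may need slow freezing in 10% DMSO. Keep duplicate aliquots, and mix groups within every shipment.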